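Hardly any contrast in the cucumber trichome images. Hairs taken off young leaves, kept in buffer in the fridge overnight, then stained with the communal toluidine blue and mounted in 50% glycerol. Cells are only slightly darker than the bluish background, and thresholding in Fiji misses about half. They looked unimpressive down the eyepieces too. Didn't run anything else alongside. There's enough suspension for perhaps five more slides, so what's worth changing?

My best bet is that the cuticle is keeping the dye out, while leftover dye colours the background. Check your existing slides first: dark cut ends on pale shafts point to the cuticle. If so, give the hairs 30 minutes in 70% ethanol, rinse and stain for longer.

Next likeliest is the mount, since glycerol can draw dye out of the walls. Rinse until the liquid is clear, mount in water and image promptly. The communal stain could also be too dilute or acidic, so test it on a hand section of cucumber petiole, which costs no suspension. If that isn't strongly purple within two minutes, make fresh 0.05% dye in pH 4.4 buffer. The night in the fridge is unlikely to matter.

Then use three slides, all washed out of storage buffer, stained for 10 minutes and rinsed well. Mount untreated hairs in water, ethanol-treated hairs in water, and ethanol-treated hairs in glycerol. The first pair tests penetration and the second tests the mountant, leaving two slides for the winner. If all stay pale, try chopping the hairs to expose the walls, or use darkfield if you only need outlines.

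Once they look good by eye, correct the illumination with a blank field and threshold the red channel, where this dye usually gives the most contrast.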